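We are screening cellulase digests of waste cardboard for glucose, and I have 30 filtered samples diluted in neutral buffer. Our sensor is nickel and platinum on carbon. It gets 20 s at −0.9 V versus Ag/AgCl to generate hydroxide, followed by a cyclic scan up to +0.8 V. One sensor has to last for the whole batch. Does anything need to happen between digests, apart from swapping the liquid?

Yes. End each scan with 60 s at −0.2 V, unstirred, before swapping the liquid or pulsing again. Otherwise later digests will read low. Nickel does the glucose oxidation, and a slightly negative potential probably frees the gluconate bound to it. Avoid borrowing oxidative cleaning from platinum, because as little as 0 to +0.2 V worsens reuse. The −0.9 V step cannot do this job alone. Evidence for the exact setting is slim, so compare nearby holds and no hold on separate sensors, watching raw currents from your strongest standard.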